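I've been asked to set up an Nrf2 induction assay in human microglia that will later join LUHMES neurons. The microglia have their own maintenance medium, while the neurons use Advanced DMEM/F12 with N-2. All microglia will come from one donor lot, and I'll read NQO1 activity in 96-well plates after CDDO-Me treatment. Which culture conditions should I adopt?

Donor variation would be the obvious concern, but a single lot takes it out of this comparison. What gives me pause is borrowing another cell's medium. A recipe chosen for a different purpose may already provide my stimulus, leaving the controls partly dosed. Legumes fed a little nitrate still form nodules, yet some nodule genes are already repressed, so further nitrate seems weaker than it is. If the neuronal medium activates Nrf2, I could similarly mistake responsive microglia for unresponsive ones.

It can do so in human astrocytes, even without neurons, cAMP or GDNF, and Keap1-directed drugs can lose all effect in co-culture. The reason is unknown, and for microglia it's only a suspicion. I'll compare maintenance medium, the neuronal medium and Neurobasal/B-27, with vehicle or 10 nM CDDO-Me for 30 hours. If the baseline climbs and induction disappears, I'll switch to a base that preserves both before altering supplements or replicates, then recheck with neurons.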